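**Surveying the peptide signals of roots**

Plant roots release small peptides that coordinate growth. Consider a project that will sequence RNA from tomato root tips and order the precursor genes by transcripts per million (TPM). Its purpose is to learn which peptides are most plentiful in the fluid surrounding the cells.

A gene can earn a high TPM from excess reads in a long 3′ untranslated region while yielding little detectable peptide. This is documented in ant venom glands, with unknown frequency in plants.

For each leading gene, confirm boundaries and mapping, then divide mean 3′ untranslated depth by mean coding depth. Compare with abundant transcripts of similar structure and length in the same library. If only the candidate is skewed, also rank all genes by aligned coding bases per coding position. This is not a proven predictor of peptide yield, so report both rankings and assay the fluid before naming a major product.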